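A method that cannot distinguish "within" from "against" will credit a structure with its surroundings. In NMR of neuromelanin, a brain pigment, so little pigment dissolves that loosely attached trace compounds give prominent peaks. These are easily assigned to the pigment itself, although some vanish when the same pellet is extracted again.

Similarly, aligning scans of different embryos can shift a thin surface layer's gene expression into the underlying tissue, probably because resolution and landmarks are inadequate. Averaging more embryos cannot remove a displacement that they all share. Both errors are systematic.

**Exercise**

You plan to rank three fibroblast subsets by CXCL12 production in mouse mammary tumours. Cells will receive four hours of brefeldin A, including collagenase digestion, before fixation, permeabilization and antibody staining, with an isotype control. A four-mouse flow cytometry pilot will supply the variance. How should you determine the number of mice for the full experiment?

**Solution**

First ask whether the quantity being replicated includes adjacent material. CXCL12 binds cell surfaces, so it may accompany a cell as contaminants accompany the pigment, and be assigned inward like the embryo's outer layer. More mice would then lend precision to an inflated, possibly misordered ranking. In mouse melanoma, surface protein supplies most of the CXCL12 signal of CD34-low fibroblasts. Whether any mammary subset behaves this way must be checked.

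Redesign the pilot, because staining permeabilized cells counts captured chemokine as product, regardless of brefeldin A or a clean isotype. From each tumour, stain one aliquot cold before fixation and one after permeabilization, keeping antibody and settings constant. Subtract their respective backgrounds, then estimate internal signal as total minus surface, remembering that fixation makes this approximate. Measure transcripts in each sorted subset too. If surface staining is negligible, calculate sample size from the totals. Otherwise use the variance of within-mouse differences in internal signal, and budget for both stains and qPCR throughout.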